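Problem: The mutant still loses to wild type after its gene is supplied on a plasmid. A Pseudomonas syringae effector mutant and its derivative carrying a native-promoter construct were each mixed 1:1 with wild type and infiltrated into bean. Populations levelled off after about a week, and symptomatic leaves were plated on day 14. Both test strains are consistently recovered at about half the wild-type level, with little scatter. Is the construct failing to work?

Matching deficits arise either when a construct does not restore function or when leaves are harvested before its benefit shows. Plasmid rescue of a subtle defect can lag, so a negative result during growth or at the start of the plateau calls for a later harvest. These leaves, however, were taken a week into the plateau. Early sampling is not the explanation, so report no detectable rescue and troubleshoot as usual.

1. Divide each leaf's test/wild-type ratio by the inoculum ratio. Compare the logs of these competitive indices between strains, and report the confidence interval.
2. Check plasmid retention in recovered test colonies, and run an empty-vector control.
3. Compete wild type carrying the construct against plain wild type, in leaves and in rich medium. A cost confined to leaves suggests an infection-specific effect, while a cost in medium suggests general burden or toxicity.
4. See whether an independently made deletion has the same phenotype, and try a single chromosomal copy of the gene, with its own time course.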